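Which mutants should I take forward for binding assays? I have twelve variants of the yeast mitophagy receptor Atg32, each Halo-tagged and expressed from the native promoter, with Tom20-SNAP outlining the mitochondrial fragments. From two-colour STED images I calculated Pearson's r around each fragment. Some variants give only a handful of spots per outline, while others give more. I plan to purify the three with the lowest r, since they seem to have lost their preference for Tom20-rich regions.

Hold off, because you may be selecting your three least abundant variants. Incomplete labelling and low photon counts turn a scarce protein's STED profile into chance dots. That noise pulls r towards zero, so an unstable variant can look mislocalised.

Rebuild the strains before ranking them. Give Tom20 the Halo tag, which usually labels more densely than SNAP, and image it by STED with silicon rhodamine. Tag each variant with GFP and record it confocally, before or interleaved with STED, checking registration. Your present strains remain useful for confirming location.

Trace size-matched fragments in the Tom20 channel, sample both intensities along each outline, and compare r with circularly shifted profiles. Plot r against GFP intensity, and check exposed membrane separately from contacts. Prioritise variants whose r stays low at a brightness comparable to wild type.

You will only resolve co-distribution to about 250 nm, and dim or smaller fragments remain inconclusive. GFP's advantage rests on observed signal quality rather than a measured bias, so pilot your faintest variant first.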